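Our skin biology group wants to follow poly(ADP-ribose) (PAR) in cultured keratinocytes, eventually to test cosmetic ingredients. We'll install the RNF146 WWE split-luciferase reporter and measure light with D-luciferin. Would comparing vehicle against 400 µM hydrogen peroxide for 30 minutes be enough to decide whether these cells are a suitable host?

Best answer: One large peroxide dose is the conventional positive control, but with this reporter it can suppress luminescence and make responsive cells appear unsuitable. The useful range hasn't been mapped in keratinocytes, so find it before judging them.

Prepare a second line that differs only by the nonbinding R163A mutation in the WWE on the N-terminal luciferase fragment. Expose both lines for 30 minutes to vehicle and to peroxide doubling from about 3 to 400 µM. Give additional wells 500 µM methyl methanesulfonate (MMS), since some cell lines respond to it without responding clearly to peroxide. Exchange into 150 µg/mL D-luciferin medium, read after four minutes, and normalize each line to its vehicle.

Look for a sensor increase that the mutant lacks, which indicates PAR. Select a peroxide dose where the signal is still climbing, or choose MMS if it alone works. If neither works, inhibit the PAR-degrading enzyme PARG and check that both fragments are expressed. Once you have a working stimulus, carry the mutant into your ingredient tests to catch dimming unrelated to PAR.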